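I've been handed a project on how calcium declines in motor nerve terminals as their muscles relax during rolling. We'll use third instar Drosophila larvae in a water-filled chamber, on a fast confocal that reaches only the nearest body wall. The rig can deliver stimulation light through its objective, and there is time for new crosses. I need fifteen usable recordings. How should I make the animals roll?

The easy route is to put a light-gated channel in the nociceptors and use the existing light path. But then the animal would sense a threat on precisely the surface I'm watching. An escape that takes its bearings from the threat would take them from my lens as well, and I could keep catching the same stage of it.

For muscle imaging in second instars, the direction is known. They roll toward nociceptive input, and around four fifths of rolls triggered this way show the near muscles contracting into the bend. The explanation is probably a gradient of light across the body. My larvae are bigger and I'm imaging terminals, so I can't borrow that figure with confidence. Still, terminals travel with their muscles, and I suspect I'd mostly record them switching on when I need them switching off.

I'll therefore pick the trigger for the phase I want, and set up crosses to activate the Goro command neurons. They lie downstream of the nociceptors and yield both views, perhaps because they skip the information about where the stimulus is. In a pilot at about 60 frames per second, I'll use muscle length to classify each roll, noting rotation direction separately. The relaxing fraction will tell me how many rolls to schedule. I'll keep nociceptor activation as a fallback, pencilling in ninety rolls for fifteen recordings until I have my own count.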